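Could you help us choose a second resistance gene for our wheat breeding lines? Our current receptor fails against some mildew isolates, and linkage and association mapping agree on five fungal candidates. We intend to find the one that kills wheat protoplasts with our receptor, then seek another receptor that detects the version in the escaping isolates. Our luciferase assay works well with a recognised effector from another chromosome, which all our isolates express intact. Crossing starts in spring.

Your choice of partner depends on what that locus does. The escaping isolates already express a recognised effector, so you may have mapped a suppressor. Your proposed screen would leave it unidentified.

First, clone all five candidates from escaping and controlled isolates. Test each with the current receptor as planned, but simultaneously test it with receptor plus your control effector. Hold effector DNA steady, top up with neutral plasmid, and run matching wells without receptor.

Next, calculate (S − D)/(B − D) for each preparation. Here B is luminescence with receptor alone, D is with effector added, and S is with the candidate added as well. Rescue confined to the escaping allele, without baseline changes from either allele, supports suppression even when incomplete. Check that it tracks your isolate phenotypes.

Then screen prospective partners with that allele present, to see whether they still respond to their own effectors. Also ask whether any recognises the suppressor itself, which can happen. Confirm resistance in your breeding background before crossing, since overexpression in protoplasts cannot establish field protection.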